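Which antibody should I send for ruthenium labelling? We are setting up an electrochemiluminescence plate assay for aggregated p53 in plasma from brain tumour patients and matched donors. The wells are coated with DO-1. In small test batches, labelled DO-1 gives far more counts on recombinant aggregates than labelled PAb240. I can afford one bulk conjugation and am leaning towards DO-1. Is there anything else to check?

Hold the order and spend your test batches on real plasma. Run at least ten patients and ten identically collected donors with each detector, alongside blanks. Plot the individual readings, calculate the area under each ROC curve, and buy whichever distinguishes patients while donors sit near background.

My bet is PAb240. DO-1 on both sides accepts anything displaying its epitope twice, and that includes healthy p53 dimers and tetramers. These are the likely reason that donor plasma can read almost as high as patient plasma with that pairing. PAb240 needs the protein to be unfolded, so it largely passes over native assemblies. Your recombinant test rewards brightness and tells you nothing about this donor background.

The pairing comes from digital bead assays, but changing the readout does not change what antibodies bind. Your pilot will also show whether plates are sensitive enough for the weaker signal.

Since PAb240 also recognises unfolded single chains, confirm clusters by pull-down and super-resolution imaging before calling the signal aggregates. Check unusually high wells for anti-mouse antibody interference.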